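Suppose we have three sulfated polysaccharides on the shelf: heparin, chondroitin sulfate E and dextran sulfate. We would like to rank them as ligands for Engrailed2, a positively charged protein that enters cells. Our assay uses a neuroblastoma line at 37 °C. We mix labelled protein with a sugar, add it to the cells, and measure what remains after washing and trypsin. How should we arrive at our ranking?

Most of you would pick one concentration and call the strongest blocker the best ligand. That assumes binding can only reduce uptake.

But give CHO cells one particular cationic protein at 37 °C, and a little long-chain heparin lifts measured uptake as high as fivefold. A lot shuts it down. Chondroitin sulfate E also pushes that protein's uptake up or down according to dose. A good ligand could finish last in your table! Nor will the mixing ratio rescue you, because another cationic peptide is strongly inhibited with roughly twenty peptides to each heparin chain.

For our cells, then, we have to find out. Run no sugar, then about 25, 8, 3 and 1 proteins per chain, with more sugar if nothing blocks. Wherever the curve climbs, quench surface fluorescence and look by confocal microscopy before calling it entry. Whether the cells need their own heparan sulfate is a separate experiment, using heparinases and no soluble sugar.

We will compare whole curves, rank the sugars as uptake inhibitors, and leave affinity to a direct binding assay.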